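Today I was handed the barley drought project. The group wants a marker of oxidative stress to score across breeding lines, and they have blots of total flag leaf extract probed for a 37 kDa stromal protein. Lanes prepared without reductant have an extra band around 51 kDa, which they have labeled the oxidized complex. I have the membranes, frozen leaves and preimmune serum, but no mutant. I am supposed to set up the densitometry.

Before I measure that band, I need to know what it is. The Rubisco large subunit dominates leaf extracts at 50–55 kDa, and it can give more nonspecific antibody signal when reductant is left out. Disappearance on reduction therefore fits background too. If I simply scored it, I might rank the lines by their Rubisco content.

I will stain the membranes for total protein and overlay the antibody images. If the band shares Rubisco's position and outline, I will regard it as background for now. I will also check whether the 37 kDa monomer weakens. An unchanged monomer would favor background, although the forms could transfer differently.

With no mutant, I will probe unreduced lanes with preimmune serum, an unrelated antibody and secondary alone. I will also deplete Rubisco from an aliquot and see whether the band goes while the monomer stays. The evidence for this effect is narrow and may not extend to our antibody, and a real complex could comigrate. Scoring will wait until I can show that the band contains our protein.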